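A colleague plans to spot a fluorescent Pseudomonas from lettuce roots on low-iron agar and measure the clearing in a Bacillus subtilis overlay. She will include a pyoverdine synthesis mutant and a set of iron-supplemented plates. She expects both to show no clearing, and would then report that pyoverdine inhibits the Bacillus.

The plan needs purified pyoverdine. Iron represses the pathway that the mutation disrupts, so her two controls are not independent. In Pseudomonas putida W15Oct28, both abolish antagonism that pyoverdine alone cannot explain, which is reason to check her isolate.

She should apply pure pyoverdine at the colony's level, alone and beside the mutant, on the same agar and overlay, with iron-loaded and solvent controls. Iron sequestration earns the credit if pyoverdine alone reproduces the clearing and iron loading removes it. Until then, she should report only that inhibition requires the gene and low iron.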